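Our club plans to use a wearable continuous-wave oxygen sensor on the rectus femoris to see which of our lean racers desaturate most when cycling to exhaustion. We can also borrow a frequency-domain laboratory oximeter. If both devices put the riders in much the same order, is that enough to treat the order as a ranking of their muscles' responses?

Measure each racer's fat at the sensor site with calipers, and plot the saturation drop, from light pedalling to exhaustion, against it. In lean cyclists' rectus femoris, thicker fat goes with smaller drops on both kinds of instrument, so matching rankings could reflect a shared bias. Use one protocol, comparing within sex and fitness level where possible. Trust a flat trend only if its confidence interval is narrow. If drops diminish with thickness, first try ranking riders among others of similar thickness, and see whether the differences survive before crediting their muscles.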